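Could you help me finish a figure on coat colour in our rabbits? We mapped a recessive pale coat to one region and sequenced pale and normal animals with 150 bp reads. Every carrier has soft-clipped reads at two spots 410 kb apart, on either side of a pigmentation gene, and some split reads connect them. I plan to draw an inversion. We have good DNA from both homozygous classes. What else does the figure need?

It needs sequence across both spots before you draw any breakpoint. If pale rabbits carry DNA missing from the reference, its reads can settle on a short matching repeat at an unaltered site. That also gives crisp, connected, carrier-only clusters.

1. List every cluster in the region, with mate and supplementary positions. Search the aligned and clipped pieces against the genome, looking for shared repeats and unmatched sequence.
2. Run a separate long-range PCR across each spot in both homozygous classes. Anchor primers where reads align cleanly, allow many extra kilobases, and sequence the products with long reads. A spot that matches the reference in pale rabbits is probably intact.
3. Assemble the differing allele, polish it with your short reads, and put it into the reference where its flanks belong. Adjust the joins until carrier reads cross unclipped.
4. Realign all the rabbits and revisit both spots. Both should clear. Otherwise, look for an assembly mistake or a second variant.

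Steps 2 and 4 decide what you draw. Until then, the caption should say only that trait-associated clipped reads map there.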